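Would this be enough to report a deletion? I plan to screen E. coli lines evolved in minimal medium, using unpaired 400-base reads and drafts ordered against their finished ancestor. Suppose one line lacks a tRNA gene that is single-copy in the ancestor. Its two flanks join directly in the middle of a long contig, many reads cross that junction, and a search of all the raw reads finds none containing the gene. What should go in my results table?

A hasty deletion list, made from whichever tRNAs a draft lacks, would include genes that are still in the cell. With reads like these, Newbler assembly and SynMap ordering, K-12 drafts omit about half their tRNA genes. Nearly all belong to tandem clusters or rRNA operons where contigs end, and absence there does not establish deletion.

The case you describe has direct evidence. The gene is single-copy, and its site is in the middle of a contig. Many reads run from one flank straight into the other, so the junction exists in the sequenced DNA. Had the gene merely been left out during assembly, or discarded with a short contig, it would still turn up in the raw reads, and your search finds none.

Take the endpoints from the alignment to the ancestor, and record the length removed, the gene affected and the number of reads crossing the junction. You need no extra sequencing to make this call. Enter the gene as deleted in that line.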